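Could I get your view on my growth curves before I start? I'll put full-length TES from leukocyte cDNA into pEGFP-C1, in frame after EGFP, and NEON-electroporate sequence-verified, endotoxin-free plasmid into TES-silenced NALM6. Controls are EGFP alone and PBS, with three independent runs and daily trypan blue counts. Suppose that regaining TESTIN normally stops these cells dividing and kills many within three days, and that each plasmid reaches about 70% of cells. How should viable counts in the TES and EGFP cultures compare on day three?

The TES cultures should have clearly fewer viable cells, roughly a third to a half of the EGFP count. If controls grow about fourfold, 100 cells become 400. With TES, the 30 untransfected cells become 120, plus whichever of the 70 arrested cells survive, so perhaps 150, with more blue cells too.

Could the tag mislead you? It would have to disable TESTIN or make it newly toxic. But TESTIN is a modular scaffold with its LIM domains at the far end and no amino-terminal signal peptide to block, so I'd expect the fusion to work. Your EGFP control covers toxicity from EGFP and plasmid delivery. I'd go ahead as planned.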